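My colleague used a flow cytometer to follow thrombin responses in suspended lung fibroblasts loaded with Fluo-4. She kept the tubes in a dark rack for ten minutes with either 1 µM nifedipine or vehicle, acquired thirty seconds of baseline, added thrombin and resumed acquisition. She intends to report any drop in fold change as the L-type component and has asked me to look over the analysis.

A baseline acquired after nifedipine may already contain a Ca²⁺ response to the drug, which shrinks fold change without any channel block. Evidence for this in lung fibroblasts is slim, so she should check hers.

She should first try 50 mM KCl, replacing equimolar NaCl. If only thrombin works, L-type entry is unlikely. If both work, she should acquire two untreated minutes, add nifedipine in-line and keep acquiring for all ten minutes before thrombin. Any rise above vehicle, however brief, could alter stores and calls for an unrelated blocker, checked the same way.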